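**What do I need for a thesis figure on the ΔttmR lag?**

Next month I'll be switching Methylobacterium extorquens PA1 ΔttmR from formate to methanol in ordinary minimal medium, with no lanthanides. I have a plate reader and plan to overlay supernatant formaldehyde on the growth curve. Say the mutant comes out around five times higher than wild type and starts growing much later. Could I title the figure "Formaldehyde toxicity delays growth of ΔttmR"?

No, that overlay would support only a title about release and delayed growth. You should expect a severalfold excess in the medium, but in these conditions ΔttmR holds its internal formaldehyde at the normal level and stays viable. A claim about toxicity needs two more panels, one for the internal pool and one for viability, each covering the lag and each including wild type.

If you have ΔefgA, run it too. Its supernatant is also high, but its internal peak is about twice normal and it loses viability, probably through toxicity, so it makes a useful contrast.

Set the cultures up at OD600 0.2 so you'll have enough material. Every time you sample, spin down 5 mL at 16,000 × g and move the supernatant to another tube for your original assay. Suspend the cells in a little 25 mM Tris-HCl (pH 8.0) with 150 mM NaCl, and write down the volume. Give them five 1-minute bursts in a bead beater, with 2 minutes on ice after each, then spin away the debris.

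Combine 50 µL of lysate with 50 µL of 34 mM Purpald, wait 20 minutes, add 33 mM periodate, and read at 550 nm. Put your standards through the same treatment. To get the concentration inside the cells, scale the lysate value by resuspension volume ÷ total cell volume. Spike one lysate to make sure you recover what you add, and work out how much came from leftover medium by multiplying its volume by the external concentration.

Your plate reader can handle viability if it reads luminescence. Incubate 100 µL of culture with 100 µL of BacTiter-Glo for 5 minutes and read it. In PA1 this agrees with plating.

Save the word "toxicity" for a strain whose pool rises as its viability drops. With the expected result, title your figure "ΔttmR lags and releases formaldehyde without internal buildup."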